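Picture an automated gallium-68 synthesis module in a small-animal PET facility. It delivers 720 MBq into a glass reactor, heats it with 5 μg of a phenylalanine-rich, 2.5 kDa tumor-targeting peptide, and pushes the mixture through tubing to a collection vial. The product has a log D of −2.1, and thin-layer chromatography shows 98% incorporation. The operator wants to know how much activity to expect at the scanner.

Fit a silanized reactor and try a little more peptide before promising any doses. With untreated glass, plan on less than a fifth coming out until you have measured it. Hydrophobic residues can hold a few micrograms on the wall despite a negative log D, and chromatography never sees that material. Automation changes none of this.

Run the actual program with 5, 15 and 30 μg, and include an untreated reactor for comparison. Assay the product, drained reactor and tubing, correcting everything to the start time. Recovery is collected activity divided by starting activity. Multiply starting activity by recovery, purity and the decay factor to predict what reaches the scanner. The one-fifth figure is poorly replicated, so keep the original reactor if it performs well.

Does extra peptide spoil the scan? It need not. Here 15 μg is 6 nmol, giving 120 GBq/μmol before decay. Modest carrier can raise tumor uptake, probably by occupying sites elsewhere, while excess competes in the tumor. Find that window by biodistribution and choose a reproducibly recovered mass within it.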